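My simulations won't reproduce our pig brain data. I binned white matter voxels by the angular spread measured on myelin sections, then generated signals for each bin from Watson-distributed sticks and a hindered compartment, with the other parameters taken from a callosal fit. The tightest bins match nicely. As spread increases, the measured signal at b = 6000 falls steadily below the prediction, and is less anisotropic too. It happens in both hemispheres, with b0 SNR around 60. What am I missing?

My best bet is that your bins differ in myelinated axon density as well as spread, so the callosal parameters don't hold in dispersed white matter. Watson spread only redistributes signal across directions, so first compare direction-averaged signals. Your simulated mean should be identical in every bin. If the measured mean falls, no change to the orientation distribution will fix it.

The causes I'd consider, in order, are these:

1. The stick fraction falls as spread increases. Dispersed regions tend to have less myelin and more hindered water, which lowers both signal and anisotropy. Check this by measuring stained area fraction on the same sections, then regressing mean signal and anisotropy on it and spread together, since spread alone carries the density effect. If density is responsible, spread's slope on the mean should shrink towards zero. Refit the fraction and hindered diffusivities in each bin, with dispersion fixed and no tortuosity constraint.

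2. Some of the spread is undulation within axons. Your sticks are straight, but water following a wavy axon also moves across its mean axis, adding attenuation. Trace individual fibres in a few tight and dispersed fields, looking for bends over tens of microns. Try giving the sticks a small radial diffusivity, then simulate undulating fibres if that helps.

3. The sections understate the spread. They miss through-plane dispersion, and one Watson cannot represent fans or crossings. Use a Bingham distribution or two populations, projected into the section plane for comparison. This explains lost anisotropy, and moves to first place if the measured mean is flat.

Another way to separate the first two is to plot the direction-averaged signal times the square root of b across your highest shells. A lower plateau in dispersed bins suggests fewer sticks, or faster axial diffusion. A continuing decline where the callosum levels off suggests undulation or exchange. In fixed tissue, hindered water can survive at b = 6000, so you may need 10,000 or more, plus an immobile water term.

With existing data, free one parameter at a time and see which restores both mean and anisotropy, fitting one hemisphere and predicting the other. If that's a tie, stain adjacent sections for neurofilament, or rescan at a second diffusion time, to which straight, impermeable sticks are insensitive.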